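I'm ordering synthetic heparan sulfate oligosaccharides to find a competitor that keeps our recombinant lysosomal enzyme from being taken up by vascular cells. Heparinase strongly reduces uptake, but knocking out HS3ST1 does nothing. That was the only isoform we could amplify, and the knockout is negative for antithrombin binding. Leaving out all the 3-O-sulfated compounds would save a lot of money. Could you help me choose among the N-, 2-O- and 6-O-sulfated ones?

Keep some 3-O-sulfated compounds in the order. Your result shows that uptake can proceed without the antithrombin-binding sites HS3ST1 makes. Other 3-O-sulfated motifs are invisible to that probe and can persist without detectable transcripts, possibly as the bulk of the original total. We have little evidence on how general that is, but you could be omitting your best competitor.

First, have heparan sulfate from both lines analyzed by LC-MS/MS. Add carbon-13 standards for several 3-O-sulfated motifs before digestion with heparin lyases I and II, and insist on measuring tetrasaccharides, since disaccharides alone miss many sites. Obtain each amount by multiplying the standard added by the native-to-standard area ratio.

Second, give priority to motifs that survive the knockout. Buy each with a partner lacking only its 3-O-sulfate. If you cannot get the analysis, choose a few pairs that include motifs antithrombin does not bind.

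Third, titrate the pairs in binding and uptake competition assays. If the 3-O-sulfated partner wins, pursue it, remembering that added charge might account for the advantage.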